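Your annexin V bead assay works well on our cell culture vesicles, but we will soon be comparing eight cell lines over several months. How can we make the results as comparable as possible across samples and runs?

The most useful step is to make one large batch of reference vesicles now, freeze single-use aliquots at −80 °C, and express every result relative to that reference in the same run. Liposomes with a defined phosphatidylserine content provide an independent check on drift.

Aim for at least three independent preparations per line, ideally with all eight lines in each run. Otherwise, rotate them in balanced groups so that cell line is never confounded with date. Standardise passage range, confluence, collection time, isolation and freezing history. Use one lot of vesicle-depleted serum, test for mycoplasma, and record viability at harvest, because dying cells shed strongly annexin-positive material.

Titrate each line once, then load equal particle numbers or phospholipid at two or three dilutions within the linear range, since saturated beads hide differences. Record yield per cell separately. If your beads capture through an antibody, check its target in each line, because abundance will affect the signal.

Reserve single lots of beads and annexin V, and fix the calcium concentration (usually 2.5 mM), incubation time and temperature. Use HEPES buffer, as phosphate precipitates calcium. Each run should include instrument calibration beads, beads without vesicles, processed unconditioned medium and an EDTA control. Set acceptance limits for the reference from a few pilot runs, and repeat any run that falls outside them.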